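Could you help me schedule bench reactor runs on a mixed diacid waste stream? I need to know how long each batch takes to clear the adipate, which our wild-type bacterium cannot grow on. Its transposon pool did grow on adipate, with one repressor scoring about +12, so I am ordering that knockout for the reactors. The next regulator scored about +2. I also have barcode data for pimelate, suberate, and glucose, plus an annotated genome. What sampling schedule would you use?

Order three strains before scheduling reactors: your knockout, a knockout of the best-supported second repressor, and the double. Your +12 was measured against cells that were not growing, so that mutant might barely clear adipate. Another repressor could still be blocking part of the pathway, and a pool of single insertions cannot test the combination.

To choose the partner, list regulators with adipate fitness above 1 and a t-score above 4. Favor one that scores strongly on pimelate or suberate but not glucose, and lies beside negatively scoring catabolic genes that could complement the first repressor's targets. Finish the double even if neither single grows.

Run replicated curves of all three and the wild type on each diacid separately, comparing lag, rate, and final density. Mixtures can hide a defect through cross-induction. Evidence for such pairing is limited to one case, so keep a single if it does equally well.

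Then follow each acid's depletion in flasks of your waste stream with the chosen strain. Space the reactor samples across the lag and consumption period you observe.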